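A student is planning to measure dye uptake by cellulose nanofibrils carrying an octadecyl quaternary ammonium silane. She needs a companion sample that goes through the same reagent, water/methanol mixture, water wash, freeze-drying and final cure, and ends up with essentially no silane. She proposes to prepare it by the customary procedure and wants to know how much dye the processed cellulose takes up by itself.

Most people would reach first for the customary treatment at pH 4, and here that is the right choice.

Question 1: When does that choice cause trouble?

It causes trouble when the silane is supposed to stay. At least one form of cellulose nanofibril retains almost none if it is treated at pH 4 and washed with water before curing. To make those fibrils positive, with silane that lasts through washing, one reacts them at pH 8 for 24 h.

Question 2: Which fact removes that concern here?

Her companion sample is meant to end up without silane. It represents the effects of solvent, stirring, drying and heat, so low retention is exactly what she needs. Moving it to pH 8 would create a second silane-bearing sample.

Question 3: How should she proceed?

She should match the main sample's quantities and timings, wash thoroughly with water before drying and curing, and take a routine infrared spectrum to see that the regions near 2850 and 1467 cm⁻¹ resemble untreated fibrils. She goes ahead at pH 4 as proposed.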